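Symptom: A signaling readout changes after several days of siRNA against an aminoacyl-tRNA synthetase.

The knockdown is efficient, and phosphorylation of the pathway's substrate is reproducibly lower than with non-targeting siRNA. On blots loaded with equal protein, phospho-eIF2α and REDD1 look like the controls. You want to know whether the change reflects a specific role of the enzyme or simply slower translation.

Concluding that translation is intact could be badly wrong. Sustained knockdown can remove roughly two-thirds of synthesis while both markers look normal. Phospho-eIF2α reports only one route to inhibition, and REDD1 abundance balances synthesis against degradation, both of which can adapt. The evidence is narrow, so measure each target in your own cells.

1. When the phenotype is present, label for two hours with [³⁵S]methionine/cysteine in medium replete with nutrients and serum. Include non-targeting cells and a background sample given 100 µM cycloheximide 30 minutes beforehand.
2. Normalize acid-precipitable counts to cell number or protein. Relative synthesis is (knockdown − background)/(non-targeting − background).
3. If synthesis falls, bracket the deficit with cycloheximide doses maintained for the entire knockdown period, replacing drug and medium daily. Confirm with lactimidomycin.
4. Compare phosphorylated over total substrate, and report both signals.

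If the inhibitors reproduce the change, reduced translation could explain it. Otherwise, general inhibition is an unlikely cause, although selective loss of a regulator remains possible alongside a non-translational role.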